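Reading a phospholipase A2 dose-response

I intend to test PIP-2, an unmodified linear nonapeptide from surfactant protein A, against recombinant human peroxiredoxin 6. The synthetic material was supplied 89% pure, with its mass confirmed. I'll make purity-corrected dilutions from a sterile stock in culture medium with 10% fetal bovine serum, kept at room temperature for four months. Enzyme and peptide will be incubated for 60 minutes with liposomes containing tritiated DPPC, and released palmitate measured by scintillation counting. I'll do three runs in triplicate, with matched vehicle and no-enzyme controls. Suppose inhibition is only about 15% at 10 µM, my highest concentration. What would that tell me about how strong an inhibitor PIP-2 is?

I'll follow the peptide from the vial to the enzyme. The mass and 89% purity describe the material as supplied. Could the powder have deteriorated? A short peptide kept dry is usually fairly stable, and modest losses, or uncorrected water and counterions, would hardly turn strong inhibition into 15%.

The next step worries me much more, because the stock spends four months dissolved in 10% fetal bovine serum at room temperature. Serum contains aminopeptidases, carboxypeptidases and endopeptidases, and an unmodified linear nonapeptide has neither protected ends nor a stable fold. Sterility does not stop these enzymes, and heat inactivation would not reliably remove them. I would roughly expect a half-life of hours to days, against about 120 days of storage. Even a two-week half-life would leave only about 0.3%, turning a nominal 10 µM into about 30 nM. Most of what I pipette is therefore likely to be fragments and amino acids, which my purity correction does nothing to account for.

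From there, the assay could behave perfectly. The enzyme releases labelled palmitate, the no-enzyme control subtracts background hydrolysis, and the matched vehicle accounts for serum effects on lipid and enzyme. None of these measures intact peptide, and three runs from the same stock would simply reproduce the same loss. The residual 15% could come from surviving peptide, weakly active fragments or assay variation.

I would learn essentially nothing about PIP-2's potency, and could not claim that it is weak or that its IC50 exceeds 10 µM. The likeliest explanation is that it was digested in storage. I would repeat the curve with powder freshly dissolved in serum-free buffer or a suitable solvent, keep single-use aliquots frozen, and compare the old and new stocks by LC-MS to establish how much intact peptide each contains.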